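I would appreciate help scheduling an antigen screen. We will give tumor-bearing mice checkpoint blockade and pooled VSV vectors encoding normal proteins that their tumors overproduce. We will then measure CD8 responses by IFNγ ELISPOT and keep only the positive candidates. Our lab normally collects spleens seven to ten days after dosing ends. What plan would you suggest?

Move the deciding harvest to roughly 30 days after dosing ends. Your usual window captures antiviral cells, whereas self-antigen responses may still be developing. At the reduced dose each pooled vector receives, an immunogenic candidate can be negative on day 10 and positive on day 30. Use early spleens only to follow kinetics. Judge late responses against irrelevant-vector controls matched for date, total dose, and blockade, and retest negatives individually at full dose. The best date remains uncertain because evidence is sparse, so extend sampling if weak responses are still growing.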